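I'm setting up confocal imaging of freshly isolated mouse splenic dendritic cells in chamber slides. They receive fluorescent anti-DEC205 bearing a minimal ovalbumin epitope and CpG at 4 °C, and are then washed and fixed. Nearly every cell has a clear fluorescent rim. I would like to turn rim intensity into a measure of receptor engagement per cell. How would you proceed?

A rim shows surface attachment, but a microscope cannot tell which part of the conjugate is holding on. Both the minimal epitope and phosphorothioate CpG can anchor it to cold cells lacking DEC205, so raw intensity may overstate engagement.

Add a CD8α counterstain, wells with cargo-free antibody and, above all, wells with an isotype carrying equivalent cargo. Choose a subsaturating concentration from a 0.3–120 nM series. Fifteen minutes before staining, treat separate chambers with unlabelled anti-DEC205 (100 µg/ml), untagged epitope (15 µM), non-stimulatory phosphorothioate oligonucleotide (5 µM), or their combinations. The combinations matter because CpG binding can obscure the peptide's contribution.

Keep acquisition settings fixed and take the median rim intensity for each subset. The proportion displaced is (unblocked − blocked)/(unblocked − background). These effects are poorly quantified, so rely on your own wells.

If free epitope displaces signal, move to a full-length antigen fusion or an extended peptide. Attached CpG will still need checking. Interpret rims as receptor engagement only when unlabelled antibody extinguishes them and the loaded isotype stays dark.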